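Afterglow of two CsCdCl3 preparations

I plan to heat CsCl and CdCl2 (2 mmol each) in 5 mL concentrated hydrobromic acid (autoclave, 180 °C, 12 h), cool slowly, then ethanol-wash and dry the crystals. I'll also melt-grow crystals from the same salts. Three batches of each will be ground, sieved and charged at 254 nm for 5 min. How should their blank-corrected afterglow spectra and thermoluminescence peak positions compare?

The solvent determines what you will make. Concentrated hydrobromic acid is roughly 9 M, so 5 mL supplies about 45 mmol of bromide, against only 6 mmol of chloride from the salts. Nearly 90% of the halide in the autoclave is bromide, and dissolved cadmium exchanges halide ligands readily. The crystals should therefore be bromide-rich, probably CsCd(Br,Cl)3 approaching CsCdBr3, while the melt gives CsCdCl3.

Could leftover salts or a minor embedded phase account for some of the glow? That is secondary here, because the main phase itself has changed. Ethanol washing cannot remove lattice bromide, and three batches will simply reproduce the substitution.

Bromide narrows the band gap and changes the cadmium–halide units and defects responsible for emission and trapping. At this level it may also change how the octahedra stack. Red-shifted emission and shallower traps, giving lower-temperature thermoluminescence peaks, are plausible, although the exact positions cannot be predicted from the recipe. Room-temperature afterglow could also be much weaker.

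To compare growth routes for one compound, replace the hydrobromic acid with concentrated hydrochloric acid and confirm both products by powder X-ray diffraction.

As written, expect the afterglow spectra and thermoluminescence peak positions to differ, chiefly because you will be comparing a bromide-rich material with CsCdCl3.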